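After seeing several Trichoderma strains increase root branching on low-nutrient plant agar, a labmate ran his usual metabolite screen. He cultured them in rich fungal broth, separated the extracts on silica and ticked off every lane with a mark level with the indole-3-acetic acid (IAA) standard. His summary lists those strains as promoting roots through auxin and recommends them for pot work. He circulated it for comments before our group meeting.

The main gap is that the chemistry and the roots came from different media. Strains that readily make IAA in broth can show neither IAA nor auxin activity in dilute plant medium, even when fed tryptophan, and still promote branching on it. I would redo the screen for every strain, since close relatives differ.

1. Inoculate potato dextrose broth and the plant recipe minus agar side by side. After 48 hours, divide each mycelium between fresh medium containing 10 mM tryptophan and fresh medium lacking it. Incubate for another 48 hours, carrying uninoculated controls throughout.

2. Bring 30 mL of each filtrate to pH 3 and shake with 15 mL of ethyl acetate in the dark. Dry the organic layer and take it up in 50 µL.

3. Load 5 µL on silica next to indole standards. Develop in hexane, ethyl acetate, isopropanol and acetic acid (40:20:5:1), spray with van Urk and Salkowski reagents (1:3), and hold at 90°C for seven minutes.

4. Tick a lane as probable IAA only when position and colour both match and tryptophan strengthens the mark. Other metabolites run at that height, and a bulk Salkowski reading cannot settle the matter because other indoles react.

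5. Treat Arabidopsis DR5::GUS auxin reporter seedlings with each extract for 24 hours. Compare leaf and root staining with solvent and IAA treatments, because a convincing mark can come from an inactive extract.

Where only broth scores positive, he should write that the strain can make auxin but has not been shown to do so under plant assay conditions. A negative means below detection, and living roots might induce production. Spiked medium will reveal extraction losses, while mass spectrometry can establish identity or find traces.

Divided plates with a carbon dioxide control would test volatiles as another explanation. The pot work needs untreated plants for comparison, because a strain that helps on agar can severely stunt growth in soil.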